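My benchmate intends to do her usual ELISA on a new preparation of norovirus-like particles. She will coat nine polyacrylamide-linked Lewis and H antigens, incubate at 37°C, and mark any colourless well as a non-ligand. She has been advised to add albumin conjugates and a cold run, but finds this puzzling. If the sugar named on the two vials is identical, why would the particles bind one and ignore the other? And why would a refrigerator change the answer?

The carrier difference is real, but its cause is unsettled. Canine norovirus C33 particles bind Lewis b on human serum albumin and read negative with it on polyacrylamide. Binding depends on multivalency, density, linker and underlying sugars, none of which the glycan's name specifies. The carrier may change access to the sugar. Alternatively, the negative reagent may coat poorly, be degraded or underloaded, or carry a shorter core. A second conjugate helps whichever is right.

As for the refrigerator, cooling often stabilizes weak protein-glycan interactions. In a few experiments, the same particles bind weakly at 4°C to H types 2 and 3, which are negative at 37°C.

Her plan therefore risks labelling a ligand as a non-ligand. With other strains or reagent lots, she cannot assume that the carriers are equivalent or that albumin is better. I would revise it as follows.

1. Coat both versions of each glycan, where available, on high-binding plates at 1 μg per well in 100 mM carbonate, pH 9.6, overnight at 37°C, humidified.
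2. Block with 5% milk in PBS/0.05% Tween 20. Apply particles at 10 μg/ml, primary antibody and peroxidase-linked secondary in turn, all in blocker. Give blocking and each incubation 1 hour at 37°C, with three PBS/Tween washes between steps.
3. Develop with TMB, stop with 1 N phosphoric acid and read at 450 nm.
4. Accept a hit on just one carrier if unrelated glycans on that carrier stay blank, and name the conjugate.
5. Rerun negatives with incubations at 4°C. State the temperature of any new hit, since the 37°C negative may still be correct.
6. Corroborate the overall pattern on phenotyped saliva at 1:1,000, whose mixed glycans will not single out a ligand.

She should order the albumin set now, and replace "non-ligand" with "no binding detected" plus the conjugates and temperatures used.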